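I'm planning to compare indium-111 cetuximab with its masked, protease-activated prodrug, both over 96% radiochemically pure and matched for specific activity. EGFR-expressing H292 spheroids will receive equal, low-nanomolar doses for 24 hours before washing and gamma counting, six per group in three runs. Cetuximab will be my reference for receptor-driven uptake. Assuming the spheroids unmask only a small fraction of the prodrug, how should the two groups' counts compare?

I first wonder whether sticking or trapping could swamp the EGFR signal. Antibody in the spheroid's fluid spaces would be at no more than roughly the low-nanomolar medium concentration, and washing removes much of that. Accessible EGFR is probably, as a rough estimate, at tens to hundreds of nanomolar within the tissue, and indium stays in cells after internalisation. Specific uptake should therefore dominate the cetuximab counts. Background should be similar for both antibodies, mainly setting a floor under the prodrug signal.

I also wonder whether 24 hours could narrow the gap. Masking weakens binding without abolishing it, and cetuximab tends to saturate the outer cell layers while a weaker binder penetrates further. That will make the count ratio smaller than the affinity ratio. To erase the difference, though, the masked antibody would need to bind efficiently at this dose, whereas a useful mask should shift its apparent affinity to around ten nanomolar or weaker.

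I expect clearly higher counts with cetuximab, roughly severalfold, with the prodrug lower but probably above background through residual binding and limited activation. I would use wells blocked with excess unlabelled cetuximab to define that background, and would not read the count ratio as the fraction unmasked.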